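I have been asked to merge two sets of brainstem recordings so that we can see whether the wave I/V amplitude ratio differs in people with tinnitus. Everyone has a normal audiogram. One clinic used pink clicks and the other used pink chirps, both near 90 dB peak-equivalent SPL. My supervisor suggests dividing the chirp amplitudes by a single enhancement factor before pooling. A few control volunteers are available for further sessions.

A common factor would cancel out of the ratio, so what I need to know is whether the chirp treats the two waves alike. It probably does not. Loud low frequencies also excite the cochlear base. A click delivers that drive together with the base's own frequencies, while a chirp separates them, which is the likely reason basal responses shrink. Pink weighting worsens this, costing perhaps a third in the top band, with no extra percentage gain at the apex. I expect a modest wave-V gain, smaller than white would give, and almost none for the more basal wave I. An uneven split of patients between clinics could then mimic a tinnitus effect.

I cannot get the correction by sliding click responses in time, since that preserves each band's size. I will bring the controls back for clicks and chirps matched in magnitude spectrum and energy, checking that our chirp compensates the standard 4.54 × f^(−0.436) ms delay, with f in kHz.

At the clinics' level, I will record each stimulus in quiet and under spectrally matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz, then subtract neighbouring conditions. After aligning the two waveforms in each band, I will integrate absolute amplitude across roughly 2–5 ms for wave I and 5–9 ms for wave V, following our latencies. Then I will take 100 × (chirp − click)/click and bootstrap over people. Negative basal values would mean more than synchronization is happening, and the pattern should account for the broadband change.

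If someone blames the chirp's tuning, I will check for an I–V interval that falls with band frequency and for a larger wave I when bands are summed on average wave-I rather than wave-V latencies. I expect neither. Individual alignment must survive held-out trials.

The evidence here is thin and may not carry over to patients, so I will compare groups within each clinic and keep the raw ratios separate.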